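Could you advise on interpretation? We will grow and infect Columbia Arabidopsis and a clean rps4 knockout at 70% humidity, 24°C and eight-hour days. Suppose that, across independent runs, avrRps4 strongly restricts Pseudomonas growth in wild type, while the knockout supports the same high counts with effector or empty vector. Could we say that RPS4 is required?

Removing one gene and measuring only the outcome can understate its role, provided that another route remains active. That can happen with this knockout at 22°C, where backups including SNC1 can preserve normal resistance.

Your plants, however, will be at 24°C, where that cover can fail while RPS4 still works. Labs have had mixed results with this window, but your comparison supplies the local check: with no protection left in the knockout, nothing is masking the loss.

So yes, you could conclude that RPS4 is required in Columbia at 24°C. Subtract mean log counts with effector from those with empty vector, and report the difference between genotypes as its contribution.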